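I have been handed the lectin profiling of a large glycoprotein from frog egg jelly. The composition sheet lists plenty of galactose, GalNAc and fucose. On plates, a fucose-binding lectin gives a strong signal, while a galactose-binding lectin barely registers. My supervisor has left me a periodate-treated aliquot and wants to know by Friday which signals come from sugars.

I first need to ask what remains in that aliquot. Periodate attacks adjacent hydroxyls, which terminal fucose has and 3-substituted galactose lacks. The tube therefore cannot be assumed sugar-free.

I expect the fucose signal to drop. The galactose signal is harder to call, because abundant sugar with little binding suggests that it may be covered. Damaging the outer residues could raise that signal, provided this lectin accepts what survives. That mechanism is only a hypothesis, and the direction could depend on dose.

So I need a periodate series beside native and mock-treated material. I will also run PNGase F with an enzyme-free control, remembering that an unchanged signal could simply come from O-glycans. I will coat each preparation and map the remaining sugars with several labeled lectins, since oxidized protein may label poorly.

If a signal climbs, I will reduce leftover aldehydes and try competing sugar on the oxidized sample itself. I will also check whether unrelated lectins gain, and whether an oxidized nonbinding glycoprotein captures this one. My report will call both treatments partial and will not equate surviving binding with peptide recognition.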